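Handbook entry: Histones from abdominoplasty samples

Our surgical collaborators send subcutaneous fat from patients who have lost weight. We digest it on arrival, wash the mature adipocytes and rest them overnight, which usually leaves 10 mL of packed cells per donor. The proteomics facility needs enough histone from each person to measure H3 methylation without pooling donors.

1. Dounce drained, whole cells five times in 0.33 M H₂SO₄, trying one cell volume. Never purify nuclei for this assay, since that can sacrifice half your histone or more, and acid already precipitates most contaminants.
2. Centrifuge (250 × g, 10 minutes) to float the oil, and remove it.
3. Remix everything underneath, since both pellet and liquid may hold histones. Rotate for 2 hours at 4°C to extract them.
4. Pellet debris (100,000 × g, 60 minutes, 4°C), then collect histones from the supernatant with 25% trichloroacetic acid.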